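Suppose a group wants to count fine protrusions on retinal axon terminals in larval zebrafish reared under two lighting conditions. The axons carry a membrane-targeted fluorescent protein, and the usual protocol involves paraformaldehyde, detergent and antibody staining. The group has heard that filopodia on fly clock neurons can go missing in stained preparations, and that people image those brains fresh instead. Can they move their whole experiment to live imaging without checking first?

No, they should check first, and the reason follows from how a count is produced.

To be counted in a stained specimen, a protrusion must be labelled, remain in place through processing, and keep enough label to be detected. In simple terms, the stained count equals the number present beforehand multiplied by the fraction still visible afterwards. A stained image supplies only the product, so it cannot tell you that fraction.

In adult Drosophila s-LNv clock neurons labelled with CD8::GFP, substantially fewer filopodia can be visible after paraformaldehyde, Triton and antibodies than in fresh brains, even with the arbor apparently intact. Processing is the likeliest culprit, though it could act either by damaging the structures or by removing their label. A live count may have its own bias, if preparation or the reporter provokes extra protrusions. For fish axons, a similar shortfall is something to anticipate and measure.

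The measurement needs both terms of the product. Begin by looking at a few unfixed specimens, using the native fluorescence of the membrane label as soon as they are mounted in a medium suited to zebrafish. Keep that label, since a cytoplasmic fill can overlook thin filopodia even in life. Next, image identified terminals live, after fixation alone, and after detergent and staining. Hold other specimens unfixed and image them at matching times. Score everything blind, and divide each later count by the initial count for the same terminal.

Ratios near one throughout support the existing protocol. A fall after staining alone makes fixation without detergent a candidate. A fall at fixation, with steady unfixed controls, favours live imaging, using the same reporter and delay for both lighting groups. Rising counts in the unfixed controls point towards a preparation artefact that needs attention.

The group should run this small comparison and switch only if its own terminals call for it.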